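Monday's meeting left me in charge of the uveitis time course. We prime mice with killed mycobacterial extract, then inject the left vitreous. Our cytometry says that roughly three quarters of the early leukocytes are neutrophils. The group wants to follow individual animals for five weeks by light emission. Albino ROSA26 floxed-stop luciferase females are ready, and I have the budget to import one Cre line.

Most people would order S100A8-Cre, since it is the usual neutrophil driver. But in this disease it can leave the two eyes indistinguishable in a living mouse, even though the inflamed globe glows once removed. Light from skin may hide the eye, or neutrophil oxidants and proteases may impair the enzyme. Neither explanation is established.

I need an eye that stands out against a glowing head, so I am ordering LysM-Cre. It also labels other myeloid cells, which means keeping cytometry for the neutrophil percentage. The case for it rests on little data, and the first litters will go to a pilot.

My procedure will be as follows.

1. I will image everyone before induction and drop mice with ocular readings more than two standard deviations from the genotype mean.
2. I will freeze one luciferin batch in aliquots and inject ten minutes before each session. Pupils get phenylephrine, and ears and snout get shields.
3. I will take three or four exposures, trying three minutes first, and average them. Scatter of up to about a fifth will not surprise me.
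4. I will read flux from both eyes and the fur on the crown, then compute D = (left − right) / fur for that day. Background is high and can move severalfold between visits, so comparing the left eye only with its own baseline could greatly exaggerate disease.
5. I will sample days 2, 7, 21 and 35, confirming uveitis by optical coherence tomography. I expect an early peak and a return toward baseline by the end.

The full cohort goes ahead only if D beats baseline and sham injection and moves with the cytometry. If diseased eyes show nothing, I will image the globes stripped of periocular tissue, where newly visible contrast would point to masking.

My figures will label D as relative signal. It cannot count cells or tell inflammation inside the eye from inflammation around it.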